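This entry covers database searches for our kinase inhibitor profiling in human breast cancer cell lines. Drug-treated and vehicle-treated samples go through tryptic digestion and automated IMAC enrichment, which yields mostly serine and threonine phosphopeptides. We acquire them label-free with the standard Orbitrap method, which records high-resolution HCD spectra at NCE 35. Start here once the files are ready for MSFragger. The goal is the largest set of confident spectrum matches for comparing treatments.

1. Clear phosphate from the variable modifications. Our collision energy strips most phosphates, so candidates that retain them add little evidence. Offsets alone should yield roughly 15% more matches than offsets combined with variable phosphate.
2. Select labile mode with offsets 0, 79.96633, 159.93266 and 239.89899, limited to S, T and Y. These totals also cover peptides with two or three phosphates.
3. Enable delta mass localization with fragment remainder −18.01056 to match fragments that have lost phosphoric acid. Enter no diagnostic or peptide remainder ions.
4. Leave neutral loss removal enabled, because water loss imitates that remainder.
5. Report mass shifts as variable modifications for the downstream tools, then validate with Percolator and filter to 1% FDR.
6. Assign sites in PTMProphet's lability mode, because the search cannot position several phosphates. Exclude the phosphoric acid neutral loss so that water losses do not misdirect it.
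7. Reassess if the instrument changes or the energy drops, since the advantage over combined searching disappears around NCE 25. Compare variable-to-offset phosphate splits of 3:0, 2:1, 1:2 and 0:3 at equal FDR.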